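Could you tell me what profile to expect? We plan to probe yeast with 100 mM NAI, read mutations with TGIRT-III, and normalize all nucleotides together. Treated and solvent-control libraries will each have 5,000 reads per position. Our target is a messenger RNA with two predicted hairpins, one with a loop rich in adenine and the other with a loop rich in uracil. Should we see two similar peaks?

Coverage is the usual concern, but 5,000 reads in both libraries is ample. I would look instead at your use of one scale for chemically different targets. Whenever a method registers one kind less efficiently, that kind seems to have less of whatever is being measured.

Here the kinds are bases and the quantity is flexibility, so an open loop made of a poorly reported base could look folded. I suspect your adenine loop will give the smaller peak, tempting you to propose a pseudoknot.

Although adenine responds strongly in other SHAPE protocols, it can show the smallest mutation increase with NAI and TGIRT-III, possibly because the enzyme records its adducts inefficiently. The evidence comes from one Arabidopsis protocol, so check in yeast. Before normalizing, compare treated-minus-control rates for each base at accessible, unpaired ribosomal RNA positions. If adenine lags there too, suspect the assay, and don't take the smaller peak alone as evidence of pairing.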